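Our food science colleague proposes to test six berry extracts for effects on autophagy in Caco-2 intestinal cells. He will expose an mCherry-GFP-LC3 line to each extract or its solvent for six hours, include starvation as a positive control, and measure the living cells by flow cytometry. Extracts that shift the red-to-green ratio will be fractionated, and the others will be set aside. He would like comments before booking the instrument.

Normalising green and red to each other is what nearly everyone would try first, and it does reduce variation in reporter expression. Its weakness is that it also removes any proportional response common to both colours. Several autophagy inducers and inhibitors push both the same way in MCF-7 cells, where six hours of starvation takes away nearly as much mCherry as GFP. Were Caco-2 to behave similarly, his positive control would look feeble and active extracts could be thrown out.

Published experience differs from one lab to another, so his first booking should be a test of his own line. He needs fed and starved wells, each with and without 0.1 μM bafilomycin A1, harvested at six hours. He should examine the two mean intensities as well as their ratio.

If mCherry is unchanged, he can proceed with the ratio, provided that he looks at both channels for each extract. A new treatment may move a colour that starvation leaves alone.

If mCherry sinks far enough to flatten the ratio, and bafilomycin protects it, the essential change is to give each colour its own score. Extracts may also shift fluorescence for unrelated reasons, and Caco-2 cells expressing mCherry-GFP without LC3 provide a usable adjustment. The procedure is then as follows.

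First, he gives both lines every extract, solvent and medium in parallel, and acquires them with unchanged settings. Second, for each line and colour, he divides the treated mean by its matching control mean, using solvent wells for extracts and fed wells for starvation. Third, he divides the value for the LC3 line by the value for the line lacking LC3. Finally, he subtracts that number from one. Positive results show less fluorescence remaining than in the control, and negative results show more.

On that route, he should select extracts for fractionation by their corrected GFP and mCherry scores, keeping those that reproducibly move both colours even when the ratio stays flat.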